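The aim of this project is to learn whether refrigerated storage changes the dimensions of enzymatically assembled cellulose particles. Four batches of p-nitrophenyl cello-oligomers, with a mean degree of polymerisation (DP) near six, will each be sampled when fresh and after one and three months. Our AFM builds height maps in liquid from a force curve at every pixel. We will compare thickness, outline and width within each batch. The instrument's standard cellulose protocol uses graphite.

Mount every aliquot on freshly cleaved, untreated mica. This material forms rigid sheets on mica but presents soft, circular, poorly tracked features on graphite, which could conceal a storage effect or be mistaken for deterioration. Heights are similar on both, so stable thickness would offer no reassurance about shape. Changing the imaging mode cannot undo any reorganisation or selection caused by the support.

At each time point, make an aqueous dispersion of about 4 mg/mL and cover about 1 cm² of mica with 60 µL. Leave it in room-temperature air for 16 hours. Wash with deionised water, clear the droplets with a gentle carbon dioxide stream, and edge the mica with nail polish. When that has set, mount it and add about 220 µL of 50 mM sodium acetate, pH 5.0. Do not substitute a dilute, never-dried deposit, whose performance is unknown.

Use a soft, sharp probe, about 0.25 N/m with a 5 nm radius, at the lowest stable force. The preparation is established for tapping mode, so check the first force maps against gentle tapping images. Accept outlines only if they agree between scan directions and persist in a second scan. Any phase images are secondary evidence, because adhesion contributes to them.

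Exclude overlapping aggregates, and if crowding requires a lower loading, apply it throughout the series. Draw several profiles across each isolated sheet. The chains stand roughly upright, so thickness should approach 0.5 nm × DP plus a small label contribution. List heights of 8–10 nm separately as possible double sheets or longer chains.

Subtract each batch's fresh mean from its later means, treating batches as the replicates. Describe the changes as applying to mica-bound, dried and rehydrated particles, since drying has unknown effects. Support for the choice of surface is thin and mostly qualitative, and a spare aliquot imaged on both surfaces provides a local check.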